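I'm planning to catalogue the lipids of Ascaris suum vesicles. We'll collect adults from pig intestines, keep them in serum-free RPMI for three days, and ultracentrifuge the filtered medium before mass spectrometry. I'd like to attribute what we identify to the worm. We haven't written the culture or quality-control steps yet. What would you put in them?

That attribution depends on excluding a very varied set of other organisms. Tests usually recognise one characteristic, and anything lacking it is scored as missing. Western blots show the danger: removing a protein's sugars can abolish an antibody's signal, possibly by altering its binding site, while the protein is still there.

Your equivalent of the invisible protein is mycoplasma. Routine agar generally misses these bacteria, and they have no lipopolysaccharide for an endotoxin assay to find. They can survive washing and the familiar penicillin, streptomycin and amphotericin B, then pass filters and pellet with vesicles. Their membrane lipids could enter your catalogue as worm products.

Use those three drugs together with ciprofloxacin. Put it in the warm saline washes at 10 µg/mL, giving four of 15 minutes and three of an hour, then maintain 5 µg/mL through every daily medium change. Check each harvest with a mycoplasma PCR or luminescence kit as well as agar, and extract lipids only from those that clear both tests.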